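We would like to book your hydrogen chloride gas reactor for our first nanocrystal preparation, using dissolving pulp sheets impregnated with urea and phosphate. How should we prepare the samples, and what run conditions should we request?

Please cure, wash and air-dry the sheets before bringing them, and request an overnight run at room temperature as a starting point. Phosphorylation happens in the oven, while the gas shortens the cellulose chains, so impregnation alone will not give you charged nanocrystals. Undercured, unwashed sheets also blacken almost instantly and irreversibly in HCl gas, even if they look dry and white, apparently because of leftover urea or its breakdown products.

For a first batch of 5 to 10 g, prepare the sheets as follows:

- Use about 1.2 g of urea and 0.45 g of ammonium dihydrogen phosphate per gram of dry pulp, if you haven't already settled on a recipe.
- Dry at 105 °C, then cure at 150 °C for 30 to 60 minutes. Lay the sheets singly on mesh, in an oven with extraction for the ammonia.
- Break them up and wash with deionized water until the conductivity is low and steady, ideally below 50 µS/cm. This removes residual urea and salts, which take up HCl, and should prevent blackening. To skip this wash, cure instead at 105 °C until the mass levels off, roughly two to three days.
- Check the charge of a washed sample by conductometric titration. Around 1,500 to 2,000 mmol/kg is a good target, and a low value needs fixing before the run.
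- Air-dry as loose crumbs to roughly 5 to 10% moisture, since hydrolysis needs adsorbed water. Bring them in sealed bags labelled with dry mass and moisture content.

Ask for a slight HCl overpressure, up to about 1 bar if the reactor's operating procedure allows, with filling and purging handled by the trained operator. Have a pinch exposed first, and if it blackens, wash or cure the rest further. Include purging time in your booking. If you can take two slots, compare about 4 hours with overnight, and keep some unexposed material as a reference.

The product will still release acid, so wash it in a fume hood. Then adjust to about pH 9 with NaOH, homogenize at around 1% solids, and check the charge and particle length. Long fibrils or a stiff gel suggest that you need longer exposure or slightly more moisture, while gradual darkening calls for better washing or a shorter run.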